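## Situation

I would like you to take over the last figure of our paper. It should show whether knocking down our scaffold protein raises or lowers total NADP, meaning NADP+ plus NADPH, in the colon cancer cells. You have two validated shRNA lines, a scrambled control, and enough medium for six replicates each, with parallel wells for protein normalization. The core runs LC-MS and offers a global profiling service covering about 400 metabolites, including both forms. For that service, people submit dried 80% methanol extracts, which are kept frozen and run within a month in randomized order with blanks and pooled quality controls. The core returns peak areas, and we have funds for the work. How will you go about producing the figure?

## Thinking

The profiling service lists both forms, so the easy route is to submit eighteen extracts and add two peaks. I need to see whether that sum would still represent what was in the cells.

In 80% methanol, some NADPH can oxidize to NADP+ before everything is quenched, and drying and weeks of storage allow further oxidation and breakdown. At first, oxidation seems harmless because I only want the total. That would be true if I counted molecules, but the core returns areas, and the two forms need not give the same area per mole. Their sum can therefore change when only the redox balance changes. NADPH that breaks down into other products disappears from the sum altogether.

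Would the scrambled control cancel this? Only if all lines began with the same proportion of NADPH, which I cannot assume. If knockdown shifts the pool towards NADP+, more of it may survive, and an unchanged or even smaller pool could look larger. Both hairpins would agree. Randomization and pooled controls deal with instrument drift, but the pools would contain the same damaged material. Calibration standards would correct the unequal responses without restoring what was lost.

I could commission targeted LC-MS on fresh, undried extracts, but that requires method development to separate two things I intend to add together. An enzymatic cycling assay repeatedly converts one form into the other, so both contribute equally, and an NADP-specific dehydrogenase excludes the larger NAD pool. I am fairly confident that this suits the question better, though extraction losses remain a risk.

I will buy a total NADP cycling kit and grow six replicates of each line across independent days. I will lyse them in its cold total-pool buffer, omit the treatments that destroy either form, and assay immediately against a standard curve. Beforehand, I will spike NADP+ and NADPH separately into control and knockdown samples at lysis to confirm similar, nearly complete recovery. The figure will show picomoles per milligram of protein from the parallel wells, with a direction claimed only if both hairpins agree.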